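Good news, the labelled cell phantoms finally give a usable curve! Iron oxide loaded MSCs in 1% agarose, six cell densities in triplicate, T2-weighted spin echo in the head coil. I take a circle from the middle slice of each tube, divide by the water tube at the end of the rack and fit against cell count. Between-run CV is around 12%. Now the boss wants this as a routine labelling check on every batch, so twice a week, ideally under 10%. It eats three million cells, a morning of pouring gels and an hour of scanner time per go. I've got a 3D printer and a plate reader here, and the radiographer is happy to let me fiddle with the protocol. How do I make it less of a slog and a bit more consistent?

I'd move the routine check to the plate reader and keep MRI for occasional confirmation. Iron per cell tells you whether labelling worked, and a ferrozine assay measures that with no gels or scanner time.

Take three aliquots of about 100,000 well-washed cells, plus unlabelled controls. At 10 pg per cell, each contains 1 µg of iron. Digest in fresh acid permanganate (roughly 0.7 M HCl and 2.25% potassium permanganate) for two hours at 60 °C in a fume hood. Add ferrozine with ascorbate and ammonium acetate, wait 30 minutes and read at 562 nm against identically treated standards spanning 0 to 4 µg. Include some particle stock to confirm complete digestion. Count cells in duplicate, since counting may well be your largest error.

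Run both methods on five or six batches, including a deliberately underlabelled one, to set pass limits and confirm a CV under 10%. A quick Prussian blue stain is also worthwhile, because clumps outside cells count as iron in either method. After that, scan monthly or with each new particle lot.

If the boss wants MRI every time, fix the water reference first. At the end of the rack it sees a different coil sensitivity, so small shifts change every ratio. Print a holder that locates in the coil and holds the tubes in a ring around a central reference, ideally in a water bath. Then ask the radiographer for a multi-echo spin echo, with TR at least 2,000 ms and 8 to 16 echoes about 10 ms apart. Fitting R2 and subtracting blank gel removes the need for the water ratio.

You can then drop to one mid-curve density in triplicate, using premade agarose aliquots. Set the gels on ice so cells don't settle, and scan at a consistent room temperature. If scatter persists, rescan one set after repositioning: close agreement means the remaining error is in counting and pouring.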